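A real effect can vanish when the supposedly neutral reference produces a similar effect of its own.

Microscopists use fluorescent dextran as a passive marker when asking whether a protein gathers around the division spindle of worm embryos. For unknown reasons, dextran gathers there too, and dividing by its signal can erase the protein's enrichment.

Electrophysiologists add metal chelators to clear trace zinc from recordings of the proton channel Hv1. In cultured cells, chelators themselves help the channel open. Albumin, a real activator, then seems idle, probably because both favour the same state. In each field, the baseline has already moved.

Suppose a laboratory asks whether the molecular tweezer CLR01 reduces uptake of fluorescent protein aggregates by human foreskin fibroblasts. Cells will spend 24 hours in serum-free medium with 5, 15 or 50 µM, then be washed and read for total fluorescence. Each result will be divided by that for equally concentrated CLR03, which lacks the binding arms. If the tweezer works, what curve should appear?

CLR03 occupies dextran's place in the denominator, so anything it does to dim a well is deducted from the tweezer's apparent effect. The route here could not be guessed from either analogy. On limited evidence, CLR03 reduces these cells' viability in a metabolic test above 16.7 µM, while CLR01 spares them up to 50 µM. Apparent inhibition may therefore flatten or shrink at the top dose.

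Unlike dextran, this reference can simply be kept within a safe range. Measure viability and cell number across doses of each compound, requiring perhaps 90% of solvent-only values. Make matched comparisons where both qualify, probably 5 and 15 µM, and compare 50 µM CLR01 with solvent alone.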